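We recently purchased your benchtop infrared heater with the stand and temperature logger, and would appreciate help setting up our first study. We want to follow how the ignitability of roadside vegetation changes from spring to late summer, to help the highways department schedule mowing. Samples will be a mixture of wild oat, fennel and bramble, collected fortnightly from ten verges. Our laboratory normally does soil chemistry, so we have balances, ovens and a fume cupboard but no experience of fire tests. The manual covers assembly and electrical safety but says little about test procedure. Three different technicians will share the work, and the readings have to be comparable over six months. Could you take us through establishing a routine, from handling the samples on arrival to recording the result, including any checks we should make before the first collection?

Use one fixed setup all season, and record time to flaming and moisture content for every sample. Test the species separately, noting their cover and percentage dead at each verge, because a changing mixture would obscure the trend.

Before the first collection:

1. Set up in the cleared fume cupboard, after confirming it can take the heat, with a metal tray, heatproof gloves and an extinguisher. Mark the sash position, since draughts affect ignition.
2. Fix a small pilot flame or spark about 10 mm above the sample. Without one, plants often just smoulder.
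3. Practise on green and dry grass, starting about 50 mm from the heater. Keep samples on mesh, clear of the hot surface, since fine grass touching it can ignite instantly and leave no delay to compare. Adjust until dry grass takes around 10 to 20 s, check that your greenest material still flames, then lock the settings and make a spacer. Borrow a heat flux gauge if you can, as logger temperature does not measure flux.
4. Stock a season's supply of one filter paper in a desiccator as your reference. Have each technician run ten pieces, aiming for means within about 10%.

For each collection:

1. Sample at the same time of day, avoiding rain and dew. Keep samples in sealed bags in a cool box and test within 24 hours.
2. Weigh about 10 g of each, dry at 105 °C to constant mass, and express moisture on a dry basis.
3. Warm the heater until the logger is steady, then run three references, repeating at the end. If they shift by over 15%, check distance, airflow and heater cleanliness.
4. Spread 2 g of room-temperature material, cut to 5 cm and in its natural live and dead proportions, to a fixed depth in a mesh basket.
5. Slide it under a metal shield, withdraw the shield and film until flame persists for four seconds, timing to its first appearance. Record no flame by 180 s as a non-ignition.
6. Run three replicates in random order, allowing two days for the 90 tests. Rotate technicians across verges.

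Report the proportion igniting alongside the times. Wild oat will probably dry off first, making it your likeliest mowing trigger.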